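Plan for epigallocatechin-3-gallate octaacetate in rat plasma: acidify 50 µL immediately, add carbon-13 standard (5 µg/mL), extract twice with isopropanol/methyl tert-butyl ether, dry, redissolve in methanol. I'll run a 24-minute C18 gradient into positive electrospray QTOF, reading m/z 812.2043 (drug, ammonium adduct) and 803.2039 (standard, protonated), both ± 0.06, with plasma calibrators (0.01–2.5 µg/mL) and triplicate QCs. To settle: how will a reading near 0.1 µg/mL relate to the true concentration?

A reading of 0.1 µg/mL is ten times the lowest calibrator and well inside the range. Immediate acidification protects the esters, and the carbon-13 standard should track the drug through extraction and ion suppression. Reading different adducts is acceptable as long as their response ratio stays steady, which the QCs will show.

Could a natural plasma compound masquerade as either ion? It would have to survive extraction, coelute on a 24-minute gradient and fall within 0.06 of the target mass. The abundant extractable compounds near m/z 800 are mostly lipids, whose hydrogen-rich formulas put them at about 812.5–812.7 or 803.5–803.7. That is at least 0.3 away, several times the allowed tolerance and easily resolved by a QTOF. The oxygen-rich drug sits at an unusual mass for anything native to plasma. An interferent would also need roughly a tenth of the drug's signal at this level to cause a 10% error, and a common background that large would about double the lowest calibrator's response. The standard, added at 5 µg/mL, is harder still to distort.

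I'll keep the method, inspect the usual blank plasma trace, and use a weighted calibration, such as 1/x², so that the high points do not dominate. With QCs passing, a reading near 0.1 µg/mL should match the true concentration within ordinary assay error, roughly 15%, or about 0.085–0.115 µg/mL.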